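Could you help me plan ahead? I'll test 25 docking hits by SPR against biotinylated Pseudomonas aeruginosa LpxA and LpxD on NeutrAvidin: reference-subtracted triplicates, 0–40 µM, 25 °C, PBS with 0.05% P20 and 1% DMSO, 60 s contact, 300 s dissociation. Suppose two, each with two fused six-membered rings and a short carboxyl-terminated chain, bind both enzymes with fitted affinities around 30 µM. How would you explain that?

Let's draw the two flow cells and ask what differs besides the enzyme. Could we be measuring binding to NeutrAvidin? A bicyclic core with a carboxyl tail loosely resembles biotin, and NeutrAvidin is common to both assays, so it could produce matching affinities. However, biotin's rings are five-membered, and its tight binding depends on a ureido group that our description doesn't imply. The sign matters too. Against a matched NeutrAvidin reference, the enzyme channel has fewer vacant biotin sites, so subtraction should leave a negative signal or almost none. A convincing positive needs more vacant sites on the enzyme channel, as with a bare reference or one that alone was biotin-blocked. Blocking both with biotin closes that route.

Next, the enzyme displaces solvent, so DMSO's bulk signal won't cancel perfectly. A 0.1% mismatch gives roughly 100 RU before subtraction, and a few RU could survive, which matters for fragments. But that should follow sample preparation across the set, and it would hardly give curved responses for just two related structures. Solvent correction handles it.

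Now let's look at the enzymes. Both are trimeric left-handed beta-helix acyltransferases that take hydroxyacyl chains from acyl carrier protein into grooves between subunits. Our compounds resemble short fatty acids: the rings can fill the hydrophobic groove while the carboxylate meets polar groups near the catalytic site. Similar, modest affinities are reasonable for such similar pockets.

So we'd read this as real, weak binding to both enzymes, most likely through acyl-chain mimicry. Since 40 µM gives only about 57% occupancy, 30 µM is approximate, and we shouldn't rank the two on it. We'd extend the range as solubility allows, check that the plateau fits about three sites per trimer, and use competition or crystal structures to locate the site, with an enzyme assay to establish inhibition.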